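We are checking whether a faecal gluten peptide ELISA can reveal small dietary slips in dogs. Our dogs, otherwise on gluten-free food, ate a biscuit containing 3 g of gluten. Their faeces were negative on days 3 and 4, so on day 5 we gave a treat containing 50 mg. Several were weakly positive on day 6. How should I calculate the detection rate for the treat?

Counting those positives as detections could credit the treat with the biscuit's gluten. In people, gram doses can reappear a week or more later, after negative days, at levels resembling a small fresh dose. That evidence is thin, and canine timing needs checking.

Mark these dogs "indeterminate, possible carryover", report the rate counting them each way, and say that this schedule cannot isolate the treat. Follow biscuit-only dogs with identical screening and sampling, continuing beyond a week to look for late positives. Then repeat with the treat first, after a gluten-free period outlasting that excretion.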